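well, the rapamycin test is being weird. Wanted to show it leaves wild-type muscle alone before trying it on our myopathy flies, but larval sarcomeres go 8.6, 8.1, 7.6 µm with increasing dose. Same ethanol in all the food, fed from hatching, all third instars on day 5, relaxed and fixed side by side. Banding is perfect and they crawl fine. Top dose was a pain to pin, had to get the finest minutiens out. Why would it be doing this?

Your top-dose larvae are probably just smaller, given the pinning trouble. Rapamycin slows growth and development, and larval sarcomeres can lengthen with growth even within the third instar, so healthy muscle could give this trend. That relationship may not hold in every stock.

- Check size first. In your existing images, measure the length and sarcomere number of the same muscle, then plot sarcomere length against muscle length. Add younger untreated larvae so that the sizes overlap, and compare doses within a shared range of muscle lengths. Pin consistently, since stretch increases both lengths. If all doses follow one curve, size is enough to explain it.
- Delay may contribute, since day 5 third instars can differ considerably in maturity. Repeat with each group collected at wandering, still matching for size.

If sarcomeres remain shorter at matched size and stage, consider a direct muscle effect. For the myopathy trial, include wild types at every dose, and try dosing lower or later.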